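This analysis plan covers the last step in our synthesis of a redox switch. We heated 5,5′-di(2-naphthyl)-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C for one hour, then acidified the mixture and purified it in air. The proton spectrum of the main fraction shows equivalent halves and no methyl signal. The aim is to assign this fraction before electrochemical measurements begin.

We will count the sulfurs first, using high-resolution mass spectrometry with soft ionization. Relative to the precursor, a loss of 28.031 indicates the dithiol, 30.047 the cyclic disulfide, and 62.019 the dibenzothiophene. The last is our leading candidate, because these conditions can expel one sulfur and close the ring. Symmetry and methyl loss fit all three. Strongly deshielded protons ortho to the central bond will count as early support for ring closure. Since the reaction's scope is unestablished, we will consider oxidation state only if the measured formula retains both sulfurs.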